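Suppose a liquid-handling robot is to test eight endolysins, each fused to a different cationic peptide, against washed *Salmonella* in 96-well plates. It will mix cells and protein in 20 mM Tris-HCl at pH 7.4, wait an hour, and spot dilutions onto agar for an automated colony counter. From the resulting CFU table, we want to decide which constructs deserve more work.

Program the robot to test every construct in both Tris and HEPES, at two pH values, over 12 hours. This follows from what goes into a colony count.

Survivors equal the starting count, multiplied by the change the liquid causes alone, multiplied by the fraction the enzyme spares. Dividing by a matching enzyme-free control cancels the first two terms:

Log reduction = log10(control CFU/mL) − log10(treated CFU/mL).

What remains is still the enzyme's effect in that liquid at that time. It can be near zero in Tris at pH 7.4, yet substantial in HEPES at the same pH or in Tris at pH 8.0. This is known for one fusion, ENDO-1252/KL9P, against one *S.* Enteritidis strain, with no established cause, so check for it in these constructs. Extra replicates of a single condition cannot expose it. The layout must therefore vary the liquid.

1. Dispense washed cells at about a million CFU/mL in 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. Add pH 9.0 and distilled water if protein permits.
2. Give all test wells one dose, such as 20 µM, with little salt carryover. Give matching control wells an equal volume of storage buffer.
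3. Hold at 37°C and plate at 0, 3, 6 and 12 hours, since one hour can be too early.
4. Apply the formula, excluding conditions whose controls die, and confirm killing with independent cultures.
5. Titrate in twofold steps, for example from 2.5 to 40 µM for 6 hours in HEPES at pH 7.4. The top dose may not perform best.

Drop constructs that remain negative throughout, recording the conditions tried. Advance any with confirmed killing in even one condition to testing in the intended formulation.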